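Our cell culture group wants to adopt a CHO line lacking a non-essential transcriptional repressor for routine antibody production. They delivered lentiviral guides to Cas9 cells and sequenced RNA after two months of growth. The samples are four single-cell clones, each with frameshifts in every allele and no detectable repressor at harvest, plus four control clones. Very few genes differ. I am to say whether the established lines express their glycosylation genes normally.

A quiet profile long after editing gives me pause when it comes from a mixed pool and someone wants the regulator's targets. There, a response present around day 4 may be gone within a week, through overgrowth by functional cells or through compensation. That is not seen in every lab, and an early harvest is the way to check.

These samples are fully null clones, however, so they contain no functional cells that could take over. Any compensation is part of the established line we would be using, and that settled state is what I was asked about. Two months is a suitable time to measure it.

I will compare knockout and control clones as usual, treating each clone as one biological replicate. Then I will inspect the fold changes and confidence intervals for the glycosylation genes. If those intervals exclude differences large enough to matter for production, I will report that the established lines express these genes at about control levels. No new harvest is needed.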